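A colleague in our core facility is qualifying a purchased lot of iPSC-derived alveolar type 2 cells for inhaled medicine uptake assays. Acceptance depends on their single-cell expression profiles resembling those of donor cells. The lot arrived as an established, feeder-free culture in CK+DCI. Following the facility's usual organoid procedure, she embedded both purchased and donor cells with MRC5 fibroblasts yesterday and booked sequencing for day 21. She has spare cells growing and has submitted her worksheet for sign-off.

The purchased cells should be replated without fibroblasts, or a good lot could be rejected. MRC5 cells sustain primary type 2 cells in this medium, yet a week with them can strip SFTPC and NKX2-1 expression from iPSC-derived cells and send a fraction into a KRT17-positive, KRT5-negative transitional state. The shared start date adds to the bias. Derived cells need only about a third as long to fill a culture, and extra time raises KRT8 and KRT17.

The booking can stand with these changes:

1. Keep the donor cultures, unpassaged, provided each 24-well insert received 5,000 sorted cells and 50,000 fibroblasts in 100 µL of equal parts Matrigel and medium.
2. About a week before capture, dissociate the spare feeder-free cells and make Matrigel droplets at 400 cells/µL. Add fibroblast-free inserts of 10,000 cells in 100 µL of the same mixture to control for format. Shift the date if needed to match confluence. Judge the lot on these cultures.
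3. Replace CK+DCI on alternate days, using 500 µL under each insert.
4. At capture, add uncultured type 2 cells from those donors' frozen tissue, as organoids lose some maturation and immune expression.
5. Collect viable cells, using EPCAM to exclude feeders. If the lot carries an SFTPC reporter, expect over 95% positivity, but collect negative cells too so that drift stays visible.
6. Correlate samples by Pearson's method across roughly 3,000 variable genes, and inspect clusters for low SFTPC with high KRT17, KRT8 and CLDN4. Compare maturation within each cell cycle phase, because dividing cells score lower.

The certificate should note that feeders and culture time remain confounded with cell source. Support for the feeder effect comes from a single combination of iPSC line, fibroblast and medium. Yesterday's cocultures can test it in this lot if she measures SFTPC and KRT17 at one week against feeder-free cells.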